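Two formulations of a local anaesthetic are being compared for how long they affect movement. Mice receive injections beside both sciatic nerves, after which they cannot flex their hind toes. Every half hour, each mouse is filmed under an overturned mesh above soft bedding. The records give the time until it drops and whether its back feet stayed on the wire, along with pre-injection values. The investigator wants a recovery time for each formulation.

Toes that cannot flex cannot grip. Releasing the hindfeet can indicate good coordination only when the animal could have held on, as when healthy climbers are compared with strong but ataxic mice. Here the block removes that ability.

It follows that dangling reflects weakness. The forelimbs then carry extra weight and tire sooner, so hanging time should shorten during the block and lengthen as it fades.

Therefore, calculate the usual ratio, R(t) = latency at time t / baseline latency. Define recovery as the first time R regains a prespecified level, and compare those times between formulations.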